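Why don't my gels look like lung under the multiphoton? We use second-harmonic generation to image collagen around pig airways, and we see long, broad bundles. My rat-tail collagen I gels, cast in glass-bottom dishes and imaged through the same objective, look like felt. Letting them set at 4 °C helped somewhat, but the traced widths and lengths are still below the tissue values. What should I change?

The telling detail is that your target is bundled, and chilling has only taken you partway. Try assembling the collagen at 37 °C in 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. You might expect crowding to create more nuclei and a tighter felt, but at this level it builds long, thick bundles.

Don't substitute a bigger PEG. With occupancy fixed, 35–300 kDa gives middling fibers and 1000 kDa gives short ones, possibly a viscosity effect. Leaving PEG out gives the finest network.

Your dose in mg/mL is occupancy × molar mass / (2.52 × hydrodynamic radius³). Assuming 2.5 nm, that is 1 × 8000 / (2.52 × 2.5³), or around 200. Make 400 mg/mL in PBS, blend equal volumes of that and pH 7.5 collagen at 2.25 mg/mL, warm for an hour, and give it two PBS washes.

This hasn't been widely replicated, so test doses on either side and trace gel and lung identically. Use a generous field, because the frame cuts off long fibers. Expect a stiffer gel, too.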